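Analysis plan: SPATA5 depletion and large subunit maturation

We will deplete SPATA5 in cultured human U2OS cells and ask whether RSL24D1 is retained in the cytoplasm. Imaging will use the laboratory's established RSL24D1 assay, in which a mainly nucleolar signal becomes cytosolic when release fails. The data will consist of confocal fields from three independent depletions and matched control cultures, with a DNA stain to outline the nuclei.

Imaging the substrate of a release reaction can mislead when its fluorescence does not follow retention. This happens with RPL24C-YFP in Arabidopsis root meristems, where an already bright cytosol dims after OPNR complex knockout. Our assay is in human cells and is established to turn cytosolic when release fails, so no substitute reporter is needed.

Depletion will be confirmed by immunoblot in every replicate. Depleted and control cultures will be prepared together and imaged with the same unsaturated settings. For each cell, we will outline the cytoplasm, exclude the nucleus, and subtract cell-free background from the mean intensity. Cell values will be averaged within each culture, and the independent depletion will be the unit of replication.

The primary outcome will be the difference in cytosolic intensity between depleted and matched control cultures, reported with its confidence interval. We will interpret a reproducible increase beyond control variation as cytoplasmic retention of RSL24D1, supporting a release defect.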